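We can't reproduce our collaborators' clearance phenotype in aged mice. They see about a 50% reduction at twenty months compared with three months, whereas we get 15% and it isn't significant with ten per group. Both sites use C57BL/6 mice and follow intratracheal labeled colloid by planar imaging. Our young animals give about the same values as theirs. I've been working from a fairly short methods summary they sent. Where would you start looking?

I'd start with the aged animals themselves, since twenty months gives housing differences a long time to act. Ask about substrain (6J, 6N or the NIA colony), sex, retired breeders versus virgins, and where the mice were aged. Then compare bedding, cage changes, infection reports and exclusions, since stricter culling can leave you with unusually healthy survivors.

Next I'd look for a procedural difference that affects old mice more. Ask whether both sites image live animals. Breathing can move tracer and mask weak cilia, so imaging just after euthanasia could reveal a larger deficit while leaving young values similar. This may not hold in every setup, so if the protocols differ, test both ages both ways at 37°C. Anesthesia is another candidate, because dosing heavy, old animals by weight can leave them more deeply sedated. Compare drug, breathing rate, posture, warming and whether mice wake between images, then instilled volume, deposition depth and analysis window.

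Also check whether the results really conflict. With ten per group, your confidence interval might include a 35% reduction, and their 50% could be an overestimate. Test the age by site interaction using both datasets.

The quickest step is to request their full bench protocol and swap raw images for blinded analysis. If the difference follows the analyst, standardize the regions and corrections. If it persists, have their operator run young and old mice from both colonies at one site, which will separate animals from technique.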